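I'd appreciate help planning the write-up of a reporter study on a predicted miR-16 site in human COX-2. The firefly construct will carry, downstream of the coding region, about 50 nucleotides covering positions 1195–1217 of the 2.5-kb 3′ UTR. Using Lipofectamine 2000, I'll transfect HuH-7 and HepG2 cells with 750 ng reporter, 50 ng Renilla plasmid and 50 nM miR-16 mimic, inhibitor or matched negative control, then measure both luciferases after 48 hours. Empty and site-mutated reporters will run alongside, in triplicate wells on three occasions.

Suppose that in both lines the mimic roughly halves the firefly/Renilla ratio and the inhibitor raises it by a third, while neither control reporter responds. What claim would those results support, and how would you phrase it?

Those results would support the claim that this COX-2 sequence is a functional miR-16 response element in a reporter. I would write: "A fragment of the human COX-2 3′ UTR containing nucleotides 1195–1217 was sufficient to confer miR-16-dependent repression on a luciferase reporter in HuH-7 and HepG2 cells. A miR-16 mimic reduced normalized activity by about 50%, whereas inhibiting endogenous miR-16 increased it by about a third. Mutating the site abolished both responses, consistent with direct targeting."

The unresponsive empty and mutant reporters make general effects on transfection, growth or luciferase expression very unlikely explanations, because they would share those effects. The inhibitor result adds that the cells' own miR-16, or a close family member also caught by the inhibitor, acts on the site, so repression does not depend on a high dose of mimic.

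The wording stays with the fragment because 50 nucleotides lack the folding and protein-binding context of the full 2.5-kb UTR, which could alter how accessible or important the site is. That leaves your reporter conclusion intact. To extend it to "miR-16 regulates COX-2 expression through this site", you would need wild-type and mutant full-length UTR reporters, along with measurements of endogenous COX-2 mRNA and protein.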